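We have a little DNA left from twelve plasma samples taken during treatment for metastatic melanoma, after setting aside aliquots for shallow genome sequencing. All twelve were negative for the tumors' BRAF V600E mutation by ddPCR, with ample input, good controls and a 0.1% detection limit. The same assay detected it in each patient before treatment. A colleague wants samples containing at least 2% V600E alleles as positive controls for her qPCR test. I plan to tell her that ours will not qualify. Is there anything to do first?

A ddPCR result describes one locus, and that locus is exactly what your colleague needs. Trouble arises when a negative is stretched into a limit on total tumor fraction, because plasma can show considerable genome-wide tumor signal without the tracked mutation. Interpreting that signal would require a measured sequencing background.

Her requirement concerns V600E alleles themselves, which your working assay puts at least twentyfold below her threshold. Tumor DNA lacking the variant would be useless as her positive control. Tell her these twelve are unsuitable, and offer any pretreatment aliquots that measured above 2%.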